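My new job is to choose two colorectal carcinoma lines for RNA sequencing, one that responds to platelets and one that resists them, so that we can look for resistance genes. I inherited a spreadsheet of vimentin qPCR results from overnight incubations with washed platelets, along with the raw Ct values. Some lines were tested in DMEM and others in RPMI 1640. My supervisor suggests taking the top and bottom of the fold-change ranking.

Platelet-induced vimentin expression can depend on the calcium in the medium as well as on the cells. Calcium probably allows platelets to activate before contact, blunting their effect. DMEM has about 1.8 mM and RPMI about 0.4 mM before serum, so this ranking could send us hunting for genes to explain a difference between media. I need an EGTA titration before I label anything resistant.

First, I'll compare normalized baseline expression from the raw data. A line already rich in vimentin may show only a modest fold change.

Next, I'll plate the candidates in 24-well plates and give them about 220 µL of fresh medium at confluence. The platelets can wait at room temperature in PBS containing 0.2% disodium citrate and 1% BSA, at 2–4 × 10⁸/mL.

For DMEM, I'll try 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. The likely optimum is near the calcium concentration, and induction may collapse beyond 3 mM. For RPMI, I must scale the series down around the complete medium's calcium, because 2 mM would be a large excess. Stock volume is target concentration × final volume ÷ stock concentration, so 2 mM in 240 µL needs 4.8 µL of 100 mM stock.

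Straight after the EGTA, I'll add buffer, TGF-β to 20 ng/mL, or platelets to 2 × 10⁷/mL, covering all three at every dose. I'll rinse and collect RNA at 18–20 hours. The winning dose gives the most platelet induction while baseline, TGF-β response and attachment hold steady.

Only then will I rank the lines. This approach has little evidence behind it, and premature activation remains a hypothesis, so I'll measure the gain against zero EGTA for each. A line with low baseline vimentin that stays flat throughout is a much better candidate for resistance.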